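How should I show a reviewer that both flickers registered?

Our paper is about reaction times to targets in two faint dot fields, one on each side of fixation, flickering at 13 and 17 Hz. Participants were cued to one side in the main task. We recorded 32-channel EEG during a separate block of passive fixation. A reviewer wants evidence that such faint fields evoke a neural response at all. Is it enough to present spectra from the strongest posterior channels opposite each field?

Those channels suit this purpose. They can mislead when you compare attended with unattended EEG, since that difference may sit ipsilaterally, away from the response peak, and calls for scalp-wide cluster testing. Your EEG comes from passive fixation and only has to demonstrate a response.

Skip the initial 0.5 seconds, Fourier transform detrended segments holding whole cycles of both frequencies, and plot evoked power at the peak channels. Show that each tag stands above its neighbouring bins. If you add a significance test, select channels on half the trials and test on the rest.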